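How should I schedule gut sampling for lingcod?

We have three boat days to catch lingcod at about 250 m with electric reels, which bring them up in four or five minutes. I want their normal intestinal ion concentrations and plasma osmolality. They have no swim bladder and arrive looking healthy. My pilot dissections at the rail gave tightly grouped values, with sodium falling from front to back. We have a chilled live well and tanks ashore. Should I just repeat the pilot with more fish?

Keep most of the catch alive, and take your resting values after recovery at bottom temperature. A fast haul probably drives seawater into the gut even without a swim bladder. This raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, so your sodium slope may only resemble absorption. Tight replicates cannot settle that, because every fish came up the same way.

1. Set the aerated live well to bottom temperature and transfer fish immediately. Dissect some at the rail as a capture-affected comparison.
2. Hold the others quietly ashore at the same temperature. Plan on roughly nine days to seven weeks. The minimum is unknown, so spread out the sampling dates and check that values level off.
3. Stop feeding and handling at least four days beforehand. Note gut contents in both groups, since their feeding differs too.
4. Take blood, euthanise, and collect each intestinal segment separately. Remove solids and process everything identically.
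5. Model group, segment and their interaction, with fish as a random effect.
6. Compare each fish's gut osmolality with its plasma. They should be close at rest. Suspect intrusion if anterior fluid is about 100 mOsm/kg higher, rich in Na⁺ and poor in Mg²⁺.
7. Estimate the rough seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Your tanks are at surface pressure, so a true depth effect remains possible. To examine capture stress, chase spare recovered fish through progressively warmer water for the length of a haul. Expect this to explain only part of any plasma rise. It leaves out dragging, and its effect on gut fluid is untested, so collect that too if you can.

All this depends on your fish surviving ascent. Rail samples do appear adequate for intestinal total CO₂ and for carbonate precipitate mass and mineral composition.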